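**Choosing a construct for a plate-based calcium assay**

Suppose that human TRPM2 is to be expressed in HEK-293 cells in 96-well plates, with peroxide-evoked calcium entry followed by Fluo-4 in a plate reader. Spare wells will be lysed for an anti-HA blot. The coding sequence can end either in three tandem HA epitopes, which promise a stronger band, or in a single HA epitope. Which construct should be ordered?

The epitopes sit on the C-terminus of a channel that must open as well as blot. Three copies there nearly abolish human TRPM2's peroxide response, whatever instrument reads it, and that channel gives only small ADP-ribose currents. A blot offers no warning, since the protein has its expected size and even reaches the surface. Shortening the tag to one copy largely restores function. Order the single-HA construct, with a stop codon immediately after the epitope, and compare it with untagged TRPM2 for both peroxide responses and ADP-ribose currents under matched conditions.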